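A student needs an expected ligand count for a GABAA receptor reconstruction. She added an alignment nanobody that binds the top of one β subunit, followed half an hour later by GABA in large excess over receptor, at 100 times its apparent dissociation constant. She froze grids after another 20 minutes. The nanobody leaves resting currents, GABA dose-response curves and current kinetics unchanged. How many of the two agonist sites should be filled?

A map averages the particles present at freezing, so ligand density reflects the fraction that bound agonist beforehand. That fraction can fall short of equilibrium when a potentiator, added first, shuts the contacted subunit's empty pocket. This nanobody is functionally silent, so there is no reason to expect it to hold a lid shut, and ordinary saturation applies.

Balancing association against dissociation gives the approximate occupancy θ = [GABA]/([GABA] + Kd). Here θ = 100/101, or about 0.99 per site. She should expect two GABA molecules and fit each to its density as usual.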